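When candidates have different working ranges, treating them identically puts some near their peak and others far from it.

A cell-surface receptor with one end removed can still support cell fusion if a peptide supplies the missing piece. On the intact receptor's timetable it performs badly, probably because it assembles slowly. Given hours with the peptide before warming, it does far better.

Similarly, a maize line can look outstandingly resistant to fungal contamination at the usual test temperature, yet prove ordinary a few degrees higher, where its defences probably falter. The usual test happens to show it at its best.

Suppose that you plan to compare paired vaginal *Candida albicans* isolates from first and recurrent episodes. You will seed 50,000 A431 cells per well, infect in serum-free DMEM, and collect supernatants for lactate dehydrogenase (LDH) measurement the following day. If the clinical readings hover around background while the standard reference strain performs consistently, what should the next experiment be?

When only the established standard thrives under a shared condition, ask whether the condition is selecting the winner. Here the medium takes the place of the timetable or temperature. The reference, like the intact receptor, copes well with the default. Most vaginal isolates stall as yeasts or short germ tubes in serum-free DMEM, lacking the hyphae needed for damage. Both members of a pair could therefore look harmless, and a real difference would be lost. Whether more yeasts would compensate is unknown, so change the medium first:

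1. Grow cells to confluence, preferably in RPMI-1640 with 10% serum, then serum-starve overnight.
2. Use serum-free, phenol red-free RPMI for the medium change and the inoculum. Serum adds background LDH.
3. Infect with one yeast per 100 cells for 24 hours.
4. Check for hyphae and healthy uninfected monolayers.
5. Subtract background and compare pairs across independent runs, expecting about 10–30% of the reference's damage.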